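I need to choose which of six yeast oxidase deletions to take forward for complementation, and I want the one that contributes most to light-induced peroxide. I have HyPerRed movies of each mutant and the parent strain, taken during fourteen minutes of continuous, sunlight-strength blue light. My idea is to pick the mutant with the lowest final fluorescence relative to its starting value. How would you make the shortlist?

First image peroxide-insensitive C199S in each background under identical illumination. Normalize every cell to its starting fluorescence, then divide sensor values by the mean control value at the same time and intensity.

Blue light bleaches HyPerRed, so expect raw traces to stay level for roughly two minutes and then fall, faster under stronger light, even while peroxide rises. Check that timing locally. Assuming equal bleaching, peroxide shows as the sensor fading less than C199S.

Shortlist mutants whose corrected ratio rises less than the parent's but which still respond normally to added peroxide.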